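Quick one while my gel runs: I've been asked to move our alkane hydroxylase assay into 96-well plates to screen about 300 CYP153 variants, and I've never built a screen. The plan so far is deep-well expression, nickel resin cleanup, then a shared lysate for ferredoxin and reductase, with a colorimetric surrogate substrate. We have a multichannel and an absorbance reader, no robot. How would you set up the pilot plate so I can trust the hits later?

Start with known controls, grown as independent cultures and taken through the whole workflow.

1. Scatter 40 parent, 24 empty-vector and 16 half-loaded parent wells across the plate, including edges. Use the remaining 16 for product standards in lysate and no-substrate blanks.
2. Use one aliquoted batch of partner lysate in excess, with cofactor regeneration. Halving the P450 should halve the rate.
3. Desalt the eluates, since imidazole inhibits P450s, and normalise to haem absorbance near 418 nm.
4. Read initial rates, aiming for a parent CV below 15% and Z′ above 0.5 on two separate days.

In the screen, put six parent wells on every plate and regrow anything three standard deviations above them. Confirm hits by GC on the real alkane, because surrogate gains don't always transfer.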